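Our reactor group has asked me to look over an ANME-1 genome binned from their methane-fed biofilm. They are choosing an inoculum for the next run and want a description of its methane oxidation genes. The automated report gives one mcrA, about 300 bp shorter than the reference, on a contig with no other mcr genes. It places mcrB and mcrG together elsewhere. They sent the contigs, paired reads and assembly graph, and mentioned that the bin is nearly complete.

Taken literally, the report says that the only mcrA is shortened and has left its operon. I should not pass that on yet. Some ANME-1 have a full gene of about 1.7 kb with mcrBG as well as a shorter duplicate. Their similarity plausibly breaks the assembly, and the gene caller can overlook what remains of the full one. A completeness score will not reveal this.

First, I will measure how far each mcr gene lies from its contig ends. If the short mcrA has flanking DNA on both sides, no boundary cut it.

Second, I will identify its neighbors. I am looking for XerC/XerD-type tyrosine integrases on either side, perhaps with COG4090 genes.

Third comes the step that could recover the missing copy. I will extract the raw sequence from mcrG to the contig end and search all six frames against full-length ANME-1 McrA. A very short remnant needs nucleotide alignment. Searching predicted proteins would simply repeat the omission.

Fourth, I will align any fragment and the short gene to a complete reference. One split gene should give complementary pieces, allowing for assembler overlap. The same positions in different surroundings mean two loci. A tree cannot replace this, since truncated copies can cluster with their full-length partners.

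Fifth, I will examine reads across each junction and follow the graph. Similar coverage and ANME-1 affiliation for both contigs would argue against misbinning.

With integrases and a fragment, I will report a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA. If the short gene runs off its contig and complements the fragment, one gene remains plausible. If too little follows mcrG, I cannot give a count.

The evidence for this arrangement is sparse and entirely from binned genomes, so I will suggest PCR or long reads. I will also explain that the short copy's function is unknown, and its presence does not show that their biofilm oxidizes methane poorly.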